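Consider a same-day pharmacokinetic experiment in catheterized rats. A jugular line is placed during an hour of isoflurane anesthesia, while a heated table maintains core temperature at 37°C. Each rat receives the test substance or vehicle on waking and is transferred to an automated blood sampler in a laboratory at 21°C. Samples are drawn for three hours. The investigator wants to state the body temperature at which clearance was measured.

The table's setting does not describe the sampling period. Isoflurane opens skin vessels and depresses heat production, and thermoregulation can recover much more slowly than consciousness. Even vehicle animals should be expected to lose 2–3°C, reaching about 34.5°C around 45 minutes after waking. The exact fall depends on strain and surroundings, so record it at five-minute intervals with implanted sensors. To measure clearance at normal temperature, keep half of each cage over a 37°C mat for about six hours, and verify the result in every animal's trace.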